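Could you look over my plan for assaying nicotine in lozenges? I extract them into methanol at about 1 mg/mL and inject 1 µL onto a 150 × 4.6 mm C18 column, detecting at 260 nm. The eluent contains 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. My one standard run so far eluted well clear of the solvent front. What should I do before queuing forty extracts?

The usual approach is to accept the least salt that gives enough retention and ignore the solvent in so small an injection. But when retention depends on dilute hexafluorophosphate, even 1 µL of methanolic sample, under 0.1% of the void volume, can give distorted peaks that change between runs. One chromatogram cannot show that variation.

The first two steps matter most.

1. Raise the salt to 20 mM in the aqueous component. If retention becomes too long, increase acetonitrile or temperature.
2. Prepare standards and final extracts in mobile phase wherever possible.
3. If you must keep both methanol and 5 mM salt, inject 0.5 µL.
4. Overlay about six injections of your strongest extract in its final solvent and volume. Compare shoulders, widths and tailing as well as areas.
5. If they differ, compare methanol with mobile phase at equal load, then vary volume at constant mass to separate solvent effects from overload.

The evidence is narrow, and the threshold between 5 and 20 mM is unknown, so finish the overlay before starting your queue.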